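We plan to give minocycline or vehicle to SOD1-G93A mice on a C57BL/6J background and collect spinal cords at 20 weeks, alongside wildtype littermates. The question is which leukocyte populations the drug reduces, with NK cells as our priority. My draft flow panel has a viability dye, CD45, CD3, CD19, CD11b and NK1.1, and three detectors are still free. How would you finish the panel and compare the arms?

Your drug can act on microglia, and NK1.1 is your only NK marker. In symptomatic SOD1-G93A cord, NK1.1-stained microglia and other myeloid cells are more frequent than in wildtype with one panel at least, so a myeloid response could pass for NK cell loss.

Give the free detectors to CX3CR1, F4/80 and NKp46. Because findings vary between laboratories, inspect each arm's CD45+CD3−NK1.1+ gate for CD45-intermediate CX3CR1+ and CD45-high F4/80+ cells, and remove any you find. Excluding on CD11b alone would discard mature NK cells. Judge minocycline by the remaining NKp46+ count.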